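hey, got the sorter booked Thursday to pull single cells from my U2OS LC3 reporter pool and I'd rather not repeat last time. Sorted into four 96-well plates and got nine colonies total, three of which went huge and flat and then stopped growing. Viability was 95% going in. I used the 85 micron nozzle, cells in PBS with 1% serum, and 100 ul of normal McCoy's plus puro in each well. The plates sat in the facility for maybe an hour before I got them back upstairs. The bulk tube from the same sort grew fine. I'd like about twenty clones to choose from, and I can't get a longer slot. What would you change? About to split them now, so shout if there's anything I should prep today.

I'd drop the puro from the wells and sort into conditioned medium. Since the bulk tube grew, the main problem is probably survival as single cells, made worse by selection and an hour of medium turning alkaline. The huge, flat colonies were probably senescent.

Today, seed an extra T175 or two without puro for conditioning. Collect the medium after 24 to 48 hours, while the cells are still subconfluent, then spin it, filter at 0.22 µm and refrigerate. Split the sort cells so they're 60 to 70% confluent on Thursday, also without puro, and ask the facility now for the 100 µm nozzle at about 20 psi, which is gentler.

On Thursday, fill wells with 150 to 200 µl of half conditioned, half fresh McCoy's at 20% final serum, with pen/strep. Four plates need about 40 ml of conditioned medium. Equilibrate them in the incubator, and include 10 to 25 mM HEPES for the trip. Add a viability dye to the sample, use single-cell mode and gate on low to moderate reporter expression. Have the operator test the aim on a lidded plate, including the corner wells, because missed wells look just like poor survival. Get each plate into an incubator within about 15 minutes, even if someone has to ferry them.

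It's worth giving one row ten cells per well. If that grows and the singles don't, low cloning efficiency is the issue, while empty wells the next morning point to deposition. Otherwise leave the plates alone for a week, then mark single colonies and feed. Restore puro once they're expanding in 24-well plates. Even 10% recovery would give you over thirty clones from the same four plates.

As insurance, collect a bulk tube again and seed a few 10 cm dishes with 100 to 300 cells each. You can pick those with cloning rings in two to three weeks without another booking.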